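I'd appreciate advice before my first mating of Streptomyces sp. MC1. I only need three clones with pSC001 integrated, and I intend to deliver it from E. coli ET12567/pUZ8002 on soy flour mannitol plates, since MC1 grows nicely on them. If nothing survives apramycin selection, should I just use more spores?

Change the agar before you start. MC1 matings with pSC001 come up empty on soy flour mannitol but succeed on casein starch agar, though why is unclear. Change the donor too, since S17-1 typically brings 10 to 30 times more clones on casein starch than yours does. This advice is specific to MC1 with pSC001, so for any new isolate, run both donors on both media.

For now, mate with S17-1 on casein starch containing 10 mM MgCl₂, restreak the yellow, creamy colonies, and keep three with both plasmid–chromosome junctions confirmed by PCR.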